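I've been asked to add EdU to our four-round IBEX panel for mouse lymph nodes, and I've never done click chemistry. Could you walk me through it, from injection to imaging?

I'd run all four antibody rounds first and click last, because copper can damage some epitopes and quench PE and fluorescent proteins. Clicked EdU can also survive borohydride, making later markers in its channel look falsely positive, whereas bleaching beforehand doesn't noticeably impair the click. AZDye 488 EdU persists this way in paraffin sections. Other dyes and frozen tissue may differ, so if you click earlier, reserve that channel unless a post-bleach image is dark. Buy an imaging kit with Alexa Fluor 647 picolyl azide, such as Click-iT Plus.

1. Dissolve EdU at 5 mg/mL in PBS, warming if needed. Inject 25 to 50 mg/kg intraperitoneally, under your animal protocol, two hours before harvest. You'll probably need extra EdU beyond the kit's supply.
2. Collect nodes, small intestine as a positive control, and nodes from an uninjected mouse.
3. Fix, freeze, section and run IBEX as usual.
4. Bleach after round four and confirm that 647 is dark.
5. Wash thoroughly, permeabilize in 0.5% Triton for 20 minutes, and rinse in 3% BSA in PBS. Avoid sodium azide, which interferes with the reaction.
6. Mix the cocktail in the kit's order, adding the reducing additive last. Apply within 15 minutes and incubate for 30 minutes at room temperature in the dark.
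7. Wash three times, restain with Hoechst and image the same positions for registration, starting at low laser power.

Expect bright nuclei in intestinal crypts and any germinal centers. Try a spare section first. If the gut is blank, replace the additive, especially if it has browned, then suspect a missed injection.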